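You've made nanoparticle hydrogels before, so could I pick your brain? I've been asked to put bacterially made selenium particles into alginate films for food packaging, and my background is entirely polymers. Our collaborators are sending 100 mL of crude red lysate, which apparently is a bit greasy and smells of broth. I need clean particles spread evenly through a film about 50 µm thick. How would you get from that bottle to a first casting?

Clean the particles first and keep them wet, since dried ones rarely redisperse. Ask your collaborators for the selenium concentration and confirmation that no viable cells remain, then pilot with 10 mL.

1. Spin at 500 g for five minutes to remove coarse debris, keeping the red supernatant.
2. Pellet at 12,000 g for 20 minutes.
3. Wash twice in 1% SDS at room temperature. If grease persists, rinse with 70% ethanol. Triton X-100 sounds gentler but can clump these particles more.
4. Wash about four times with water, resuspending with brief, cool bath sonication. Check size by DLS against a portion washed only in water, since detergent effects vary between preparations and SDS can cause clumping too. Dry an aliquot for solids content.
5. Stir the suspension into predissolved sodium alginate, finishing at 2% w/v, with glycerol at 25% and particles at 0.5% of alginate mass. Degas.
6. Pour about 20 mL into a level 9 cm dish, which takes 2 mg of particles. Dry at 30 to 35 °C, since heat can turn the selenium gray. Expect roughly 50 µm, and adjust the volume next time.
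7. For water resistance, dip in 2% calcium chloride for two minutes, rinse and dry under restraint.

Cast a particle-free control alongside. Red specks indicate aggregation, so try gentler spins and less SDS. Actual food contact will require selenium migration testing and a regulatory check.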